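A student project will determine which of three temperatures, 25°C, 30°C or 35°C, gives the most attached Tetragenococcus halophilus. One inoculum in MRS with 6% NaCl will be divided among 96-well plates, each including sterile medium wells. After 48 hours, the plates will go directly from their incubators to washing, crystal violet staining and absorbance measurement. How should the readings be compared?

Read blank-corrected absorbance as attached biomass in the ordinary way. Subtract each plate's mean sterile-well reading from its culture wells, average those wells, and compare temperatures across independent repeats.

Darker staining becomes misleading when established T. halophilus biofilms spend a day with periodate, or with proteinase K and SDS, which raise the signal without necessarily adding biofilm. These plates pass straight from growth to washing, so no matrix-degrading reagent is present to distort the comparison. Report the temperature with the highest corrected mean as giving the most attached biomass at 48 hours.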